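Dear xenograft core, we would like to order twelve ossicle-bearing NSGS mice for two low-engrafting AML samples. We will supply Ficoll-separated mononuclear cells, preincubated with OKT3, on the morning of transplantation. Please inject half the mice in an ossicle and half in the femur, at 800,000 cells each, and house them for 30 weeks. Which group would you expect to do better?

Thanks for the request. Both arms bypass the bloodstream while using a treatment that may depend on it. When an antibody only tags its targets, something else must remove them, and that probably happens less efficiently inside marrow spaces.

Ficoll leaves your patients' T cells in the preparation, and either site could harbor them. With low-engrafting AML, they can expand despite OKT3 and bring on graft-versus-host disease before the leukemia takes hold. We might lose mice early in both arms, leaving you with a ranking that reflects survival time more than the niche. This has not been a consistent finding among laboratories, so we would check for it with monthly CD3 staining and regular weights.

We suggest giving all twelve mice the same dose intravenously, with six carrying ossicles and six without. Ossicles matured for 4–8 weeks take up AML about as well by this route, with no irradiation, and you would still measure the human niche's contribution. Please use 1 µg OKT3 per million cells for 15–30 minutes and do not wash. If the injection site itself is your question, send us physically T-depleted cells or purified blasts instead.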